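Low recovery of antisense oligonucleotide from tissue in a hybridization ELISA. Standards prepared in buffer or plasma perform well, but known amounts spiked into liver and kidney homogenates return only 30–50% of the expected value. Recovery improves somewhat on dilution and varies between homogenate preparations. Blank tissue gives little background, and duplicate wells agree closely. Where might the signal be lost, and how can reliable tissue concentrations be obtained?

The oligonucleotide is most likely bound to tissue proteins, which hide it from the probes or carry it into the pellet during clarification. This is especially common with phosphorothioates, and improvement on dilution fits a matrix effect.

1. Release it before spinning. Start with proteinase K at 1 mg/mL for 1 to 2 hours at 55°C in detergent-containing buffer. Inactivate at 95°C for 10 to 15 minutes to protect the assay proteins, checking that a buffer standard survives the procedure.
2. Reduce residual interference. Fix the tissue concentration, then test 1:10, 1:50 and 1:250 dilutions to find where corrected results agree. Dosed liver and kidney usually allow generous dilution.
3. Consider nucleases if recovery falls with time in homogenate. Keep samples cold and digest promptly with EDTA present.

To locate the loss, compare spikes added to whole homogenate and cleared supernatant, with and without digestion. Loss only from the early spike implicates processing, while a low late spike indicates masking or interference. Rescue by digestion supports protein binding.

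For reliable concentrations, prepare standards in pooled blank homogenate of each tissue and process them exactly like samples. Confirm that low, middle and high controls in independent preparations read within 20% of nominal. If they still vary, add phenol/chloroform or solid-phase extraction, or use LC-MS with an internal standard.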